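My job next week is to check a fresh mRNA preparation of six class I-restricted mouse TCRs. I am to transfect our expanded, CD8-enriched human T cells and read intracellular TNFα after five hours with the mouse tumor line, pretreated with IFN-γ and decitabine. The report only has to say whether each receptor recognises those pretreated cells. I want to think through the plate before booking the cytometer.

TNFα will do for this. I would add CD107a if I were counterscreening on normal cells, since in a human line of this type some self-reactive mouse TCRs degranulate clearly on splenocytes while hardly making TNFα. But TNFα detects even those receptors on pretreated tumor cells. Those are my only targets, and recognition of them is my only claim.

Here is how I will run it.

1. I will pretreat the tumor cells with IFN-γ and decitabine on our usual schedule, then wash them so that the treatment does not carry into the coculture. A quick stain will confirm that MHC class I has risen.
2. I will transfect the effectors with each TCR plus mouse CD8α/β, and prepare an irrelevant-TCR sample in the same way.
3. I will check viability and surface mouse TCRβ. With fresh mRNA, I need to be able to tell failed expression from failed recognition.
4. I will plate each transfectant in replicate with the pretreated tumor cells, keeping the effector-to-target ratio constant. Each also gets a medium-only well to show spontaneous cytokine production.
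5. After one hour, I will add GolgiPlug at 1:1000 to hold the cytokine inside the cells.
6. At five hours, I will stain for viability and surface markers, then fix, permeabilise and stain for human TNFα.
7. I will gate on live, single human T cells and compare each receptor with the irrelevant TCR on the same tumor cells, using identical gates throughout.

If a receptor is poorly expressed, I will repeat its transfection before scoring it. Any that gives TNFα clearly above both controls goes into the report as recognising the IFN-γ- and decitabine-pretreated line. I am booking the cytometer with the TNFα panel as it stands.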